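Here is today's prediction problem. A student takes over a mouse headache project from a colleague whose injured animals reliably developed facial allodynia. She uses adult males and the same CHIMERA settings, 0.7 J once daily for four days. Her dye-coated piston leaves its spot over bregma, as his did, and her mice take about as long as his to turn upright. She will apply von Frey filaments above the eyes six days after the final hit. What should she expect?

She should expect thresholds clearly below sham. When would we distrust that forecast? We would distrust it if the blows had moved, say, 5 mm toward the nose, because such hits can knock a mouse out just as long while leaving facial thresholds almost unchanged. But look at the dye. She is hitting bregma, just as he did. With the site and the regimen both matched, his data are a reasonable guide. She can use them for her usual power calculation, test blind, and compare injured mice with shams as planned.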